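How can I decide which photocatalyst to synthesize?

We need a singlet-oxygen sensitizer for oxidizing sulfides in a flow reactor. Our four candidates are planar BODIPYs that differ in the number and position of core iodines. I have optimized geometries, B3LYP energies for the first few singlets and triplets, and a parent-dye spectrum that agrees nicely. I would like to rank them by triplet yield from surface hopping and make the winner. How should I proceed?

Your ranking depends on states you probably have not computed yet. The low ππ* singlets and triplets have spin–orbit couplings (SOC) of only a few cm⁻¹ with each other. They couple by hundreds of cm⁻¹ or more to iodine lone-pair (nπ*) states around 2 eV above S1. These have charge-transfer character, and B3LYP can drop them by over 1 eV despite giving an excellent spectrum. Mixing goes roughly as (SOC/gap)², so halving the gap inflates it fourfold, and the error need not cancel between candidates.

Do the following for each dye.

1. Calculate about ten singlets and ten triplets with ADC(2) at the ground-state geometry. Keep adding roots until you see every iodine's nπ* states and the lowest C–I πσ* and nσ* states.
2. Repeat with several functionals, including M06-2X and BHLYP, keeping the triple-zeta basis and iodine pseudopotential fixed. Use the Tamm–Dancoff approximation if your dynamics will.
3. Pair states by their orbitals and list energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia are normalized amplitudes for excitation from orbital i to a. Λ below 0.3 suggests charge transfer.
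4. Discard any functional that puts nπ* or σ* states far too low. This is the decisive step. Rank the survivors on singlet and triplet energies and ordering, tolerating an S1 around 0.4 eV too high. Keep B3LYP for spectra.
5. Propagate enough states to include the strongly coupled high ones in your list.
6. Recheck energies and SOC toward the excited-state minimum, against ADC(2) if affordable, and along out-of-plane bends, which raise the ππ* couplings.

The evidence for this approach is narrow, and the functional's effect on crossing times has not been measured. Check your predictions against a dye of known yield, and treat small differences as ties.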